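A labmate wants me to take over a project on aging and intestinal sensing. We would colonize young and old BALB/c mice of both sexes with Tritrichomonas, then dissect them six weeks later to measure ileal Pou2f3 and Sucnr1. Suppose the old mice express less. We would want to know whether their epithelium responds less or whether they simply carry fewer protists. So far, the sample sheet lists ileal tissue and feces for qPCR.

Everything depends on what I call equal colonization. In C57BL/6J mice four weeks after simultaneous infection with Entamoeba muris, Tritrichomonas is reduced in the cecum but not in feces, and tuft transcripts go with the cecal copies. Perhaps pellets carry too few of the protists living in mucus, or perhaps they are just noisy. Age in BALB/c mice is a different comparison, so I'll expect a similar mismatch and test for it. Otherwise I could blame old epithelium for a smaller protist population.

First, I'll add cecal contents to the sheet, matched to each mouse's feces and distal ileum. We are dissecting anyway, so it costs me a tube.

Next comes extraction. I'll weigh about 150 mg of each cecal or fecal sample into 1.5 mL of stool lysis buffer, bead-beat for 30 seconds, heat for five minutes at 95°C, beat again and purify the DNA.

For the 18S qPCR, I need purified amplicon diluted from 10⁷ copies down to one. The stock's copies/µL are (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). I'll express the results as copies per gram, since this assay doesn't count organisms.

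Then I'll plot each transcript against cecal copies and against fecal copies, one point per mouse, and try a model with cecal burden, age group and sex. Young and old mice on one line would be compatible with a burden explanation. Old mice lying lower at comparable burdens would suggest something more.

Could I use something else? Cecal succinate tracks burden only loosely. Ileal contents sound appealing, but they often won't amplify, and they match cecal burden poorly in naturally colonized mice. If we want tuft cell numbers, I'll count them directly, by sex.

Finally, I'll see how well feces track the cecum before anyone orders extra mice just for cecal samples. I'll claim an effect of age beyond protist load only if it persists at comparable cecal burdens.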